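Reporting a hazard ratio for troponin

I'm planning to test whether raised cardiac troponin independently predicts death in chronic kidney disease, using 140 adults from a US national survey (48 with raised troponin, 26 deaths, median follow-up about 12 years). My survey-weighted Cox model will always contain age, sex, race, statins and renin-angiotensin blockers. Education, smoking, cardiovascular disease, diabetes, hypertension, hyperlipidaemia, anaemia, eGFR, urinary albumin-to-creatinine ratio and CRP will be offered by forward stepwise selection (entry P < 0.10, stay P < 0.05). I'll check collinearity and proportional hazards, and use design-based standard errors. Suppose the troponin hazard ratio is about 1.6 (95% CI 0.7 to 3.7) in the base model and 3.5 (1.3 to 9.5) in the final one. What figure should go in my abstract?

Your information comes mainly from 26 deaths, and you are considering at least 16 coefficients. Even the base model has only about four deaths per coefficient, and unequal survey weights reduce the effective number further. Stepwise selection will favour variables that happen to fit those deaths, while sparse data tend to push estimates away from one. Design-based standard errors correct neither problem, so the final interval is too optimistic. At this size, these effects could readily double a hazard ratio.

Could adjustment instead have uncovered a masked effect? People with raised troponin generally have worse kidney function and more albuminuria, diabetes and cardiovascular disease than their comparators. Those differences mostly point the same way, so they won't cancel, and adjusting for them should usually lower the estimate. Adding strong predictors can raise a conditional hazard ratio even without confounding, but a jump to 3.5 more likely reflects instability. Check whether it depends on one or two heavily weighted deaths, or on people dropped for missing covariates.

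Of these figures, put the prespecified 1.6 (95% CI 0.7 to 3.7) in your abstract, naming its covariates and the 26 deaths. Describe it as inconclusive, compatible with no association or a substantial one. It doesn't establish independence from kidney function or cardiovascular disease, since neither is in that model. Report 3.5 in the main text as exploratory. As you are still planning, prespecify a penalised sensitivity model including eGFR, albuminuria and cardiovascular disease, and add survey cycles if possible.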